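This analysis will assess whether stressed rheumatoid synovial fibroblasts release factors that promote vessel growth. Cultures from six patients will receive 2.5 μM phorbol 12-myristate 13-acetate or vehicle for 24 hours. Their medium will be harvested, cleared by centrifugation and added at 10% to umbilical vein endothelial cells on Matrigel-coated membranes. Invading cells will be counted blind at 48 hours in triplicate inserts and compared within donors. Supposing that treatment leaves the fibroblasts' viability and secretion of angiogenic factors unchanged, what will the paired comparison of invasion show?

The reading depends on what else travels with the harvested medium. The phorbol ester (PMA) is never washed out, and centrifugation removes cells and debris while leaving dissolved compound behind. A tenfold dilution of 2.5 μM therefore exposes the endothelial cells to as much as 250 nM PMA, whereas the control inserts receive none.

Some PMA will be lost to cells, plastic and hydrolysis over 24 hours. However, it activates protein kinase C at low nanomolar concentrations, so even a 90% loss would leave roughly 25 nM, which is ample. In endothelial cells, PMA induces matrix-degrading proteases and promotes invasion and tube formation, and 48 hours allows time for that response. Prolonged exposure can also downregulate protein kinase C, so the size of the effect is hard to predict, but stimulation is the likelier direction.

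Pairing, triplicates and blind counting cannot remove this effect, because the compound accompanies the treated medium from every donor. It could be convincingly consistent across all six.

The protocol should therefore be changed. After stimulation, the fibroblasts will be washed thoroughly and allowed to condition fresh, PMA-free medium, with vehicle cultures handled identically. Because PMA is lipophilic and can leach back out, medium from cell-free wells taken through the same steps will be tested, together with vehicle-conditioned medium spiked with PMA. Any remaining activity will be checked after removing small molecules, to see whether it stays with the protein fraction. Only an increase that survives these controls will be attributed to fibroblast products.

As originally designed, the comparison will most likely show more invasion with medium from PMA-treated cultures even though secretion is unchanged. That increase would reflect carried-over PMA acting directly on the endothelial cells, and would not show that stressed fibroblasts promote vessel growth.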